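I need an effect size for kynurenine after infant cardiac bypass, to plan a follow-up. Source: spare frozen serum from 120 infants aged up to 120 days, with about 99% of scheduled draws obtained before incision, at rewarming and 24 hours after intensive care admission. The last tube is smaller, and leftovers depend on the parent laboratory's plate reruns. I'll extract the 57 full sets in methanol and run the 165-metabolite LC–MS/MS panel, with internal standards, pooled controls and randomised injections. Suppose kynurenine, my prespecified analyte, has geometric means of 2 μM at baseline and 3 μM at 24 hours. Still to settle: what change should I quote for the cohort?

Only 57 of 120 infants have full sets, so could they have responded differently from the rest? That would require serum availability to track their kynurenine response, for example if the sickest infants missed draws or the quickest to recover left before sampling. With about 99% of draws obtained, neither can account for much. The losses arise afterwards, from a smaller final tube and the parent laboratory's plate reruns, which have no evident connection to an infant's response. The full sets can reasonably be treated as a random subset, at some cost in precision.

Because the same infants contribute both time points, the ratio of geometric means equals the geometric mean of their individual fold changes. That is 3/2, or about 0.41 on the natural log scale. The standard deviation of the 57 paired log differences will supply the confidence interval and the variance for the power calculation. Kynurenine was prespecified, so there is no inflation from choosing among 165 metabolites.

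I will quote a 1.5-fold rise, or 50%, from 2 μM at baseline to 3 μM at 24 hours.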